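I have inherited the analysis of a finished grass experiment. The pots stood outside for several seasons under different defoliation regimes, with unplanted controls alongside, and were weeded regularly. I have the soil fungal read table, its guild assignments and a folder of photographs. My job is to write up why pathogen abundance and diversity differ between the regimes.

Several seasons outside is long enough for moss to move in, and pulling seedlings leaves it behind. These pots may therefore hold a second host, whose parasites the database also calls plant pathogens. One of them could supply most of the treatment difference. Its absence from the controls would settle nothing, because a grass canopy also changes shade, moisture and what else grows.

So I will score moss in the photographs, then divide each variant's treatment difference in mean relative abundance by the difference for the whole guild. For the biggest contributors, I will verify the names and read up on hosts. Then I will rerun both models without the dominant taxon and any specialists on other plants, showing the estimates side by side. Diversity needs this too, since knocking back one abundant fungus raises evenness.

If the effect vanishes, I will report it as that fungus's response, relevant to the grass only if it plausibly infects grass. The moss idea has little direct support, so I would want separately sequenced moss and grass tissue before asserting it.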